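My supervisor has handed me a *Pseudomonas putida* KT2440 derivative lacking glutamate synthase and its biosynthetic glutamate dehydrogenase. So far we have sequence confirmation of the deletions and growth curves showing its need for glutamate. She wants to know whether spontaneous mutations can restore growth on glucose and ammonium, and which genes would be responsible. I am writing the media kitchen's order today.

What would a successful mutant actually live on? Probably it would use a catabolic enzyme driven backwards, which could take several times more ammonium than our recipe supplies. If I order only ordinary agar without glutamate, I may get nothing and wrongly blame rare mutations. Ammonium concentration is therefore the main thing to vary.

1. I will establish the wild type's upper limit and order plates in roughly twofold steps from standard ammonium up to it. If tolerated, I will include 134 mM ammonium sulphate and 74 mM urea, separately and combined. Those amounts suit one bypass in *Bacillus subtilis*, so here they are only a starting guess. A control of equal osmolarity will help distinguish nitrogen supply from osmotic effects.
2. I will wash away the supplement, plate around 10⁷ cells per dish, and incubate for no less than eight days, using 30°C for this species. Both fast and slow arrivals will be saved on rich medium with glucose and sequenced. Coverage matters because an amplified gene may contain no point mutation.
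3. Empty dishes will send me to any higher tolerable concentration before I consider bigger populations or prolonged evolution. If the whole range fails, I will state that range. The cells might lack a suitable enzyme or be limited at another step, and ammonium would fix neither problem.
4. I will recreate each candidate mutation alone and in combination, then compare growth rates with the wild type from zero to roughly 300 mM ammonium. A complete reconstruction may grow at a level that never yields suppressors, so I cannot use it to justify dropping the concentrated plates.
5. I will knock out the suspected substitute in the starting strain and rerun whichever selection worked. The disappearance of colonies would tie them to that enzyme on that medium.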